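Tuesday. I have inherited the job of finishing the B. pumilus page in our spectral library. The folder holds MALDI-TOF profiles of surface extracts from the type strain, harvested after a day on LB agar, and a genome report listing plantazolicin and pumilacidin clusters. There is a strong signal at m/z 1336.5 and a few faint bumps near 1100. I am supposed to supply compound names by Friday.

Most people would copy both names from the genome report onto the nearest signals. But this strain can make plantazolicin while showing no pumilacidin, so I could be naming noise. I'll check 1336.5 by fragmentation and leave the bumps unassigned. Next I'll culture a proven pumilacidin producer in parallel, varying medium and harvest time. Surface extracts are where its 14 Da ladder belongs, although I'll check supernatants too, expecting mainly bacillibactin. If the ladder appears only in the control and protein fingerprinting confirms our strain, my entry will read "pumilacidin not detected under the tested conditions."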